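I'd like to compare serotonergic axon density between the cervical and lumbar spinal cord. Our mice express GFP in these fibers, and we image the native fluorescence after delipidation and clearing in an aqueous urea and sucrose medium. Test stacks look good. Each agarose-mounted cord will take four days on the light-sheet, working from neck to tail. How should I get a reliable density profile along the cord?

Stabilize the GFP first. It fades with light and time, so lumbar axons imaged last could look falsely sparse. Add 1% (w/w) EDTP (Quadrol, not EDTA) to the matching medium, agarose and imaging bath, and equilibrate before scanning. This brightens GFP and slows its loss.

Protection is partial and the multiday evidence is mostly qualitative, so keep exposure low and first run spare slices through your schedule with EDTP, without it, and in pH-matched medium. Reimage the first cervical tile at the end before interpreting any density gradient.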